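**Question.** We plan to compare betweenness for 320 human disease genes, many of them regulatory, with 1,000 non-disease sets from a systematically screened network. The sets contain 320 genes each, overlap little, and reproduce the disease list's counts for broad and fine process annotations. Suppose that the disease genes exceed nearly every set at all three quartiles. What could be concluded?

**Model answer.** A functionally skewed list invites the objection that an accompanying trait moves the score. Legume gels can test soft, probably from trapped bubbles, and be blamed for a weak protein network. Similarly, disease genes can stand out from random ones merely because their functions occupy unusual network positions.

That explanation requires the controls to have a different functional composition. These sets already reproduce the annotation counts, which is what iterative swapping is designed to achieve, and their low overlap gives a usable null distribution.

The straightforward reading therefore stands. Estimate p at each quartile from the fraction of sets at least as extreme. Conclude that disease involvement is associated with higher betweenness beyond the annotated functions, without claiming that betweenness causes disease.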